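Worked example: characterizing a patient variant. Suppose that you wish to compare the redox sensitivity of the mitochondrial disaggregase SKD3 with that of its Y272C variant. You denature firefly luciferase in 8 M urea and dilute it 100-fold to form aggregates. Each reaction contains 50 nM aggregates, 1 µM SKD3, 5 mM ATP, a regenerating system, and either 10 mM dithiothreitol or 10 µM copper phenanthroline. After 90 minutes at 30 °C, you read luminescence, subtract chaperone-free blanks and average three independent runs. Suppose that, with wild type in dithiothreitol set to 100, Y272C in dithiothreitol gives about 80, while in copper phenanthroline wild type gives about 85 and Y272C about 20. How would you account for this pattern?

Luminescence reports how much luciferase has been recovered from aggregates and remains active, so anything that harms the reporter could resemble a loss of disaggregation. Copper phenanthroline could oxidize luciferase cysteines or inhibit the enzyme, and subtracting blanks would not correct such a proportional loss. However, both SKD3 proteins act on the same reporter in the same oxidant. Wild type retains 85% of its signal, which leaves little room for general damage, whereas Y272C retains only 25%.

A poorly folded or less active variant preparation could also lower the signal, but it should do so in dithiothreitol too, where the deficit is modest. If the variant had no special redox sensitivity, it would give about 80 × 0.85, or 68, in oxidant. The observed 20 is more than threefold lower.

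The pattern therefore indicates that Y272C is largely functional when reduced but is selectively inactivated by oxidation. The likeliest explanation is that the introduced cysteine forms an aberrant disulfide, probably with a nearby native cysteine in the ankyrin-repeat domain, distorting a region needed for disaggregation. This is plausible in cells because SKD3 resides in the mitochondrial intermembrane space, which supports disulfide formation. The activity data do not themselves identify the bond. Nonreducing gels and disulfide mapping would distinguish an internal bond from one between subunits, while recovery in dithiothreitol and resistance of a Y272S control would test the proposed mechanism.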